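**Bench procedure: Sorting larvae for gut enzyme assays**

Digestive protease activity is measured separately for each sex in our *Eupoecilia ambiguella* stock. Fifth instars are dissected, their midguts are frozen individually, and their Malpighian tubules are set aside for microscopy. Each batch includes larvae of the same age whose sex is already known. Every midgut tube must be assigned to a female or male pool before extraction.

Use routine sex chromatin scoring. Older larvae cause trouble where the female's W body dwindles in highly polyploid nuclei, as it does in *Lobesia botrana*. This stock is *E. ambiguella*, which retains one large body at high ploidy, so the dissection schedule can stand.

1. Give each slide the number of its midgut tube, so that the call follows the right animal.
2. Treat the tubules briefly with Carnoy fixative, then with 1.5% lactic acetic orcein. This preserves the nuclei and darkens the condensed W copies.
3. View the known larvae first. A conspicuous body in the females, and none in the males, shows that the batch has stained properly.
4. Survey many nuclei on every slide, because a single grain of precipitate can resemble a body.
5. Assign consistent positives to the female pool and well-stained negatives to the male pool. Absence is informative here because females keep their body at this age.
6. Proceed to extraction. The negatives need no further confirmation from the gonads.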